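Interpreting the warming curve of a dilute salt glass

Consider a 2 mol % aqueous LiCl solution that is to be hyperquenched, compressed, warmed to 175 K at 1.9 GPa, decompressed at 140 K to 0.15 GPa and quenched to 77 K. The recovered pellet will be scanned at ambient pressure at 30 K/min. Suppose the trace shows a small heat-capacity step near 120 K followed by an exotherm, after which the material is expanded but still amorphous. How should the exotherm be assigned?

The assignment depends on composition and preparation. At 5.8 mol %, hyperquenched LiCl can compress in a step, release heat near 140 K and shift its X-ray halo a long way, although it appears merely to relax. Such a glass calls for asking whether the pressure-annealed dense state has lost its own lower glass transition, and whether the halo drifts smoothly on warming. A big rescan transition at 140 K is insufficient evidence by itself.

The present sample contains only 2 mol %. Up to 4.3 mol %, hyperquenched LiCl annealed in this way behaves like water, with one glass transition near 120 K when dense and a different, feeble one at about 128–136 K when expanded. The small step before the exotherm is the first of these.

Laboratories do not all obtain the same results, so confirm the pair in the ordinary course of the run. Halt just beyond the exotherm, hold at 128 K for 30 minutes, cool and rescan. With both steps on record, assign the exotherm in the usual way, to the polyamorphic change from the high-density to the low-density form.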